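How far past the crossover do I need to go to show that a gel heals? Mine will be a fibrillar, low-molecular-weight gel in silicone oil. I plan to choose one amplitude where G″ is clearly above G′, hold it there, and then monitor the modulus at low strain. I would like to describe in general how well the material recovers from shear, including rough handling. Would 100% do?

What stands out is that you are choosing the amplitude from the crossover while making a claim about rough handling. Such a gel can heal almost perfectly after 100%, even when that is fifty times its crossover, and still recover just a tenth or so of its measured G′ after lengthy shearing at 700%. It flows in both cases.

Find a linear probe strain, typically 0.01–0.1%, from a 1 Hz sweep. Then run fresh duplicates at 100% and at a strain resembling your roughest handling, with 700% as a fallback. You could use three cycles of 10 minutes' shear and 50 minutes' probing. Keep the schedule and probe the same for both.

Express each recovery as 100 × recovered G′ / initial G′, so that cumulative losses stay visible. Watch the edge, and before blaming a big drop on the gel, confirm it with rough plates or another gap and an unbroken edge.

So keep 100% as your mild condition, add the severe one, and publish both with their timings.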